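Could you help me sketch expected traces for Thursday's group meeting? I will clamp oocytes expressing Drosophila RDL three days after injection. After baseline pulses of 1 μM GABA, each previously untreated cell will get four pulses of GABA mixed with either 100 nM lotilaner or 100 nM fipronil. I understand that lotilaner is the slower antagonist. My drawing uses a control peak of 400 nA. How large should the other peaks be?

Draw lotilaner's first peak larger than control, at roughly 520 nA, or 130%. Let it sag faster than the control trace while finishing slightly above it at 30 seconds. Put the next three peaks near 280 nA, or 70%. For fipronil, draw inhibition immediately, with a first peak around 300 nA and a second around 150 nA.

Slowness alone would suggest leaving lotilaner's first peak at 400 nA. That misses its ability to enhance a small GABA response on arrival, before inhibition takes over.

Label the sketch as a prediction, since the evidence is limited and cells vary considerably. To check it, confirm that 1 μM is around EC10 or below, run five 30-second controls at one-minute intervals, and switch directly to the mixture on the same schedule. Express each pulse's peak and final current as percentages of the fifth control's values, without pooling pulses. Include pure inactive enantiomer, which should change current by no more than about 10%. If lotilaner reaches the cell beforehand, do not expect the enlarged peak.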